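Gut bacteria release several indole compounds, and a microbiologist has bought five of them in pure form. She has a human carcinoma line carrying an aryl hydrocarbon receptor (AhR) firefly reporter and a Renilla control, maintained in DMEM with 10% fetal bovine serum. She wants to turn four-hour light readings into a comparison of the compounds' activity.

A reporter responds to every activator in the well, including any that the fluid supplies. Let B be the vehicle's firefly/Renilla ratio and S the compound's contribution. Assuming they roughly add below saturation:

Fold induction = (B + S)/B = 1 + S/B.

Even light-protected DMEM can make B a few hundred times its value in phosphate-buffered saline (PBS), pushing the result toward one. Fetal serum cuts B by anything from a third to almost everything, so the result also wanders between days.

It follows that B must be made small and steady. Rinse away the medium, expose for four hours in warm PBS with matched solvents, and divide each ratio by the PBS vehicle mean.

S also depends on the fluid, enough to reverse rankings. Therefore repeat in pure adult human serum, where B stays low, and report each fluid separately.

These magnitudes rest on sparse evidence. Measure B in each fluid on several days, with and without 10 µM CH-223191. This antagonist should barely lower a suitable baseline.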